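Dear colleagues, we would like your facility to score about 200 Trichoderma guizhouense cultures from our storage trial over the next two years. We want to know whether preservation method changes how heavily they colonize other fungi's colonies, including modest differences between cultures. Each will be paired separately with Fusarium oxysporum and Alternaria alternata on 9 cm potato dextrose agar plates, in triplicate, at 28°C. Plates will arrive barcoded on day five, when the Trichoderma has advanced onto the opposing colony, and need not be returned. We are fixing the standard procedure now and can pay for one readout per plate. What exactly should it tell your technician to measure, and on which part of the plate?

The easy thing for me to record is how far the Trichoderma has advanced, or what fraction of the opposing colony it covers. But they are asking how heavily it colonizes. A thin web and a dense mat can reach the same line, and hyphae growing within the other colony will not appear in a photograph. Distance also mixes invasion with ordinary growth speed. Triplicates would make that number more precise without making it the right one.

Could I score greenness instead? That mostly reports sporulation, which storage might change independently of invasion, and I would be reading it against two very different backgrounds. Colony counts would also be dominated by spores. Weight and ergosterol would pool both fungi. I need something specific to Trichoderma, and since the plates need not go back, I can destroy them for quantitative PCR. DNA still includes spores, so it is an imperfect measure of biomass, but it does respond to density and hidden growth.

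Where I sample matters as much. A whole plate would be swamped by Trichoderma on its own territory. A small plug near the front would swing with its placement, hiding modest differences. Taking the whole opposing colony, outlined from underneath, averages over that patchiness.

I am wary of dividing by host DNA, since killing the host could raise the ratio without any extra Trichoderma. Colony area is a steadier denominator. Extraction recovery could also differ between hosts and drift over 1,200 plates, but a spike measured in the same reaction handles that.

I would specify Trichoderma-specific qPCR on the entire opposing colony, including its overgrown portion. On arrival, outline it from underneath, excise it without the Trichoderma's own territory, freeze it and homogenize it. Report single-copy target copies per square centimetre, corrected with an extraction spike, separately for each host. I am fairly confident this will reflect colonization better than visible coverage.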